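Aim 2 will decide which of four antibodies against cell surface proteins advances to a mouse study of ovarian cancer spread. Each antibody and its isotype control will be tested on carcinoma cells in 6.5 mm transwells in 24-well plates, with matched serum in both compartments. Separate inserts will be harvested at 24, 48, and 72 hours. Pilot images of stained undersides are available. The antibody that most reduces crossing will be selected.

A ranking taken straight from the membranes could promote an antibody that merely makes cells fall off after crossing. It could also label as inactive one that increases the number collecting below. Selection will therefore include the lower wells.

At each harvest we will lift inserts gently, count undersides, and count viable cells pelleted from the lower medium. Floors will receive 70% ethanol and two gentle PBS washes before eight random fields are counted at 100×. Cell densities will be multiplied by 0.33 cm² for membranes and 1.9 cm² for floors.

The primary endpoint will be U + D, where U is the underside total and D is the floor plus floating total. Both components will be reported. An antibody that lowers U without lowering the sum will be treated as probably weakening anchorage and will not advance.

The leading candidate will undergo viability testing, a repeat with mitomycin C titrated to arrest division without killing, and a wound closure assay. These counts alone will support no claim about metastasis.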